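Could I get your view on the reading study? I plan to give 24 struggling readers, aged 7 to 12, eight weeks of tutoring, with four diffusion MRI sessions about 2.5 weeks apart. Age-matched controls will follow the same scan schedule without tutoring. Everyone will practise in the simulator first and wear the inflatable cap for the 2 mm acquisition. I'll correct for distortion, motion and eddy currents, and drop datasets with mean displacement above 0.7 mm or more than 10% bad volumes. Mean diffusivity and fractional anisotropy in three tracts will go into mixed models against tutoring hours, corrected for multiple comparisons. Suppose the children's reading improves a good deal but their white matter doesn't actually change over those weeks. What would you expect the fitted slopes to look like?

If the tissue stays the same, I can only get a systematic slope from something in the measurement that tracks tutoring hours. Better reading can't supply one by itself, since reading scores don't enter the diffusion estimates.

My first thought is head motion. Children may settle with familiarity or fidget with boredom, and residual motion can bias both anisotropy and diffusivity. Because hours accumulate with session number, that could resemble plasticity. But it would take a consistent drift in motion, large enough to bias tract averages after correction. Simulator practice should absorb much of the first-visit effect, the cap limits movement, and your thresholds remove the worst scans. I expect what remains to add mostly scatter, with any bias probably smaller than your standard errors.

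I also wonder about scanner drift or other effects of repeated visits. These should be small over eight weeks, and the controls share them. A misleading tutoring effect would need the groups to drift differently, which is possible but has no strong driver here. I'd check the group-by-time interaction, since controls all have zero hours, and see whether adding displacement as a covariate moves the estimates.

I would expect slopes close to zero for both measures in all three tracts, with small positive and negative values, confidence intervals generally spanning zero, and most likely nothing surviving correction. The controls should look similarly flat, even while the tutored children's reading scores climb.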